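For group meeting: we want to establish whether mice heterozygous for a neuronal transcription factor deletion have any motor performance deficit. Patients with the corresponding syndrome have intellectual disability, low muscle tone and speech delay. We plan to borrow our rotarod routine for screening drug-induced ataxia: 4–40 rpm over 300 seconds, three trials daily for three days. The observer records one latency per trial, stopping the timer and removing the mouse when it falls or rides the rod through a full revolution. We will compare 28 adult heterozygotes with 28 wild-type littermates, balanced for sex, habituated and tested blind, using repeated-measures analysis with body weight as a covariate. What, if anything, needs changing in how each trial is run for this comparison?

The comparison must detect any motor deficit, which could involve coordination, learning, endurance or strength. Littermates, sex balance, habituation and blinding address the main sources of bias, and the covariate addresses the tendency of heavier mice to fall sooner. With 28 per group, a difference of about 0.75 standard deviations is detectable with 80% power. Acceleration to 40 rpm limits ceiling effects, while nine trials allow initial performance and improvement to be examined.

That leaves the stopping rule. Ending a trial at a passive revolution makes sense in an ataxia screen, because an uncoordinated mouse could otherwise earn a good score by clinging. However, removing the mouse also eliminates the part of the trial that most directly tests its ability to hold on and recover its footing.

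Low muscle tone in the patients makes that loss relevant. Tone is not the same as strength, and the mice may not share the phenotype, but impaired holding is a plausible deficit. Suppose two mice both lose pace at 150 seconds. The heterozygote drops immediately, whereas the wild type grips, rides around, resumes walking and falls at 200 seconds. The present rule scores both as 150 seconds, and no analysis can recover the difference. Noting which event ended the trial would help, but would not show how long the second mouse could have stayed on.

Timing only falls has the opposite weakness. If heterozygotes lose pace earlier but cling well, their stepping deficit could be hidden. Both times are therefore needed, and one trial can supply them. Continuing adds some exertion and may encourage clinging on later trials, so the scores may not match historical drug screens, but the comparison here is with littermates tested under the same rule.

Each trial should therefore continue through passive rotations until the mouse falls or reaches 300 seconds, with the time of the first full revolution noted without interrupting it. Prespecify two outcomes, latency to the first revolution or fall and latency to the actual fall, and correct for testing both. A difference confined to the second would suggest impaired holding or recovery rather than ataxia. The rest of the routine can stay as planned.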